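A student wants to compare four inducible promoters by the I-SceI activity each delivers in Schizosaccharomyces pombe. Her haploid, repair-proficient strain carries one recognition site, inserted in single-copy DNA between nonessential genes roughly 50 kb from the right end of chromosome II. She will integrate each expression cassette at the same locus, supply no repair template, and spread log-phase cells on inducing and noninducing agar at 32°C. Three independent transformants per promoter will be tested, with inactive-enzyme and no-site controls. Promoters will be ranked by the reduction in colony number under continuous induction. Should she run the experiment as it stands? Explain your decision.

What must be true for colony loss to measure cutting? A cut must usually kill the cell. So I need to know what becomes of each broken piece.

Could the ends simply rejoin? Yes, but accurate joining restores the site, and continuous induction cuts it again. Mutagenic joining gives resistant survivors, but these should be uncommon. Could the sister chromatid serve as a template? Fission yeast spends much of its cycle in G2, so it could. Efficient cutting tends to break both sisters, though. Neither route alone would make me reject the assay.

What if the outer piece is lost? It is only about 50 kb long. That end of chromosome II is subtelomeric, and I expect it to hold nothing essential. The cell can probably live without it.

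Can the inner end then be rescued? It has time, because resection must cross more dispensable DNA before reaching an essential gene. It could gain a new telomere. It could also recombine with related sequences near other chromosome ends, if resection exposes any. Single-copy DNA at the site does not exclude this, and supplying no template does not remove those in the genome. Either outcome deletes the site. That cell is now immune to the enzyme and forms a colony. Even one rescued descendant of a plated cell is enough.

Would her controls reveal this? No. They test toxicity unrelated to cutting the site. Independent transformants would all share the same escape route. A strong promoter could cut nearly every chromosome and barely lower the count.

I would not run it as it stands. I cannot predict the survival rate, but I think a compressed or misleading ranking is likely. She should move the site to a unique internal position, with essential genes on both sides. She should then check the colony ranking against early cutting, measured by qPCR across the site.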